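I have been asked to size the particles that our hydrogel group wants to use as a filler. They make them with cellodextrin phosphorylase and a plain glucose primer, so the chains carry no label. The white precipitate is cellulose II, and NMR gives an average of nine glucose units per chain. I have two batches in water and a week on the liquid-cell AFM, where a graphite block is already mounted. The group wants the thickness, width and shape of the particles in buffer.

My first decision is the support, because it can change the shape I report. Short p-nitrophenyl cello-oligomers appear as rigid sheets on hydrophilic mica, but as soft, round, poorly tracked features on graphite. The heights are deceptively alike, so a sensible thickness would not protect me from a misleading width.

I will therefore plan around mica. The evidence is thin, and my chains are longer and unlabelled, so I will first image one batch on both supports. Then I will size both batches on mica, provided it gives stable outlines.

A quick, dilute adsorption is tempting, but I have no evidence that it works here. I will follow the preparation that is known to work.

1. I will disperse the solid in water at about 4 mg/mL and spread 60 µL over about 1 cm² of freshly cleaved, untreated mica.
2. I will let it air-dry for 16 hours at room temperature, rinse it with deionised water and blow off droplets gently with carbon dioxide.
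3. I will paint a nail polish border, let it set, mount the sample and add about 220 µL of 50 mM sodium acetate, pH 5.0.
4. I will use tapping mode with a probe of about 0.25 N/m and 5 nm radius, keeping the force low so that sheets stay put.
5. I will take several profiles across each isolated sheet and skip overlapping piles. If the field is crowded, I will reduce the loading equally for both batches.
6. I will require trace and retrace to agree and outlines to survive rescanning. Phase can only support a claim of rigidity, since adhesion affects it too.

Upright chains contribute about 0.5 nm per glucose, so I expect roughly 4.5 nm. Twice that would suggest double sheets or longer chains. My report will describe mica-bound, dried and rehydrated particles, because mica may also select or rearrange them, and the effect of drying is unknown.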